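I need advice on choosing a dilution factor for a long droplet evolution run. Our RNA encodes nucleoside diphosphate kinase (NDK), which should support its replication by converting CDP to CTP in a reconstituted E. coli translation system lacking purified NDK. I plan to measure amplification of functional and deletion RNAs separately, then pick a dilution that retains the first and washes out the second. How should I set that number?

First make amplification depend on the encoded enzyme, or background activity could sustain both RNAs. Trigger factor preparations can carry high NDK-like activity despite stringent repurification. This is documented for one laboratory's stock, so count yours as a possible source.

Leave trigger factor out, since long-term Qβ replication in droplets works without it. Omission might not cut CTP formation if the contaminant is adenylate kinase. Repurify the remaining proteins through two stringent affinity columns, and wash the ribosomes in salt and detergent. Measure both amplification factors in that mix, and choose a dilution above the deletion RNA's and below the functional RNA's.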